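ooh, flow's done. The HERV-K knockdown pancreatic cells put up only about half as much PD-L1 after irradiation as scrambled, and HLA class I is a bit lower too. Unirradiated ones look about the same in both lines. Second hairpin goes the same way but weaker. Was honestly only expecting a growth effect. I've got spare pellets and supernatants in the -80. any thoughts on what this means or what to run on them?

My best guess is that knockdown weakens the interferon response to irradiation. PD-L1 and HLA class I are both interferon-inducible, and the matching baselines fit an induction defect. HERV-K could be feeding RNA sensing or cGAS-STING, though flow alone can't show that.

I'd start with RT-qPCR on the pellets for HERV-K, IFNB1, IFIT1, CXCL10, CD274 and HLA-B, with DNase and no-RT controls. That tells you whether irradiation induces HERV-K and whether the weaker hairpin simply knocks down less, which would be reassuring. Add about five other ERV families your cells express, since even ones the hairpins don't match may fall, possibly through interferon or NF-kB feedback. If they do, the PD-L1 effect may not be down to HERV-K alone. Run CXCL10 and high-sensitivity interferon beta ELISAs on the supernatants, normalised to cell number. Aliquot at first thaw, and prioritise CXCL10 if volume is short, as it's easier to detect.

If there are pellets left, blot for phospho-STAT1, total STAT1, IRF1 and phospho-CHK1. Normal interferon readouts would point towards altered DNA damage signalling, while unchanged CD274 RNA would suggest protein turnover or trafficking. Also compare forward scatter among live singlets in your existing files, because irradiated cells enlarge, and less enlargement could lower both markers.

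Next time you have cells growing, give both lines interferon beta. Equal PD-L1 induction would place the defect upstream, at sensing or interferon production, and MAVS versus STING knockout would then separate the routes.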